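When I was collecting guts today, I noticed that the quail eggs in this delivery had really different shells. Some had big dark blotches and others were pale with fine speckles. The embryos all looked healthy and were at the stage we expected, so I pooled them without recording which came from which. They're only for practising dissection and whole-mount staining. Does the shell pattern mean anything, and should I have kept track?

No, you didn't need to keep track, and pooling them was fine. Quail shells normally range from fine speckles to big dark blotches. The markings are pigment, mostly protoporphyrin, deposited in the hen's shell gland in the hours before laying. Each hen tends to produce her own recognisable pattern, so a varied box mostly means that several hens contributed.

The pattern has no practical bearing on gut dissection or whole-mount staining. What matters is that the embryos were healthy and at the right stage, which you checked.

For your notebook, record the delivery date, incubation time, stage and fixation time. Those last two are the most useful if the staining varies between practice runs.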